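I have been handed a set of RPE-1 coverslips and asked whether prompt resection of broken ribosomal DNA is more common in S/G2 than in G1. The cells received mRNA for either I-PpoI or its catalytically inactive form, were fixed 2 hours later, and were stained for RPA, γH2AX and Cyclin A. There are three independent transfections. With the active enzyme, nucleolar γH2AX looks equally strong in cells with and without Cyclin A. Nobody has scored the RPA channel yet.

The usual approach is to compare the two groups at one fixation time, and its flaw is that a late sample can make them look alike. G1 cells begin collecting nucleolar RPA about 4 hours after I-PpoI mRNA goes in, possibly because repeated cutting makes the breaks persistent. Had these been 6-hour coverslips, I would ask for a time course that included 1 and 2 hours.

But mine were fixed at 2 hours, before that G1 signal develops. Could they be too early to score? Most nucleoli have caps by then, and the matching γH2AX tells me that both groups were cut. The ordinary comparison is right for this job.

I will set the RPA threshold on the inactive-enzyme coverslips and count foci within nucleoli and around their edges. For each Cyclin A group in each transfection, I will divide RPA-positive damaged cells by all damaged cells. Then I will compare the groups across the three transfections and put the fixation time in the legend. I can start scoring today.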